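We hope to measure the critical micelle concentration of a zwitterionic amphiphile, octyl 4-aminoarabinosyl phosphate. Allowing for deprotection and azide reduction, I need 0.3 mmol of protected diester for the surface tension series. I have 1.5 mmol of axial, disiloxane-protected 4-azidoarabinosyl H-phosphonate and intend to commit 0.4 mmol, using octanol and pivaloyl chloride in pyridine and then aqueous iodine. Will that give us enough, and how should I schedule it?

Commit more sugar and change the solvent. In this coupling and oxidation, pyridine can finish up on the anomeric carbon, and the N-glycosyl pyridinium salt can be a major by-product. You would still get diester, but the diverted sugar has neither phosphate nor octyl chain and cannot become your amphiphile.

Carry out both stages in 2,6-lutidine, which is much less nucleophilic. It typically delivers the protected diester in 30–40% yield. That is a workable figure for planning, rather than a demonstrated increase over pyridine. At the lower end, your 0.3 mmol requires 1.0 mmol of H-phosphonate.

Combine that amount with 4.0 mmol of octanol in 24 mL of dry lutidine, then add 4.5 mmol of pivaloyl chloride. Monitor by ³¹P NMR at room temperature. One day is usual, but keep a second free. When coupling is finished, treat with 1.5 mmol of iodine in 50:1 lutidine/water for an hour at 0 °C. Purify the diester before deprotection and reduction.

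Put 1.0 mmol through this procedure and hold the remaining 0.5 mmol in reserve.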